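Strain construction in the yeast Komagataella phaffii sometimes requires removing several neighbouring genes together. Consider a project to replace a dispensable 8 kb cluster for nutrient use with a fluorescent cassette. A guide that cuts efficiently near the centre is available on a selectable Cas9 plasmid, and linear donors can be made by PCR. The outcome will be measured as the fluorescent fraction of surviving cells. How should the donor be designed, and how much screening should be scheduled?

The deletion boundaries place each homology arm about 4 kb from the break. An arm length that succeeds beside a cut may be inadequate there, so experience with small insertions is a poor basis for the design. It would be equally premature to assume that the distance demands a second guide or an enormous screen.

The malaria parasite Plasmodium knowlesi shows why. Its edited share of survivors decreases gradually as the arms move kilobases from a single cut. With each arm 5 kb away, 400 bp arms give low and variable yields, whereas 800 bp arms leave around half of the survivors edited. Beside the cut, the extra length makes little difference to that share. This pattern is not established for other species, so in the yeast it is something to try through a direct comparison.

1. Fix the two boundaries of the intended deletion. A test with arms next to the cut could hide the very difference that matters.
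2. Prepare two linear donors with the same fluorescent cassette, one with 400 bp arms and one with 800 bp arms. Both sets should begin at those boundaries and extend outward.
3. Divide one batch of competent cells, and introduce each donor with the same working guide. This keeps differences in cutting or cell condition from being credited to arm length.
4. Select for the Cas9 plasmid and allow both cultures to recover. Earlier fluorescence can come from donor that has not integrated.
5. For each culture, divide the number of fluorescent cells by the total counted. A junction PCR band from pooled cells cannot supply this fraction.
6. Isolate single colonies, and genotype them for both correct integration and loss of the cluster.

Build the strain with whichever donor gives the better yield, and let its measured fraction set the number of colonies to pick.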